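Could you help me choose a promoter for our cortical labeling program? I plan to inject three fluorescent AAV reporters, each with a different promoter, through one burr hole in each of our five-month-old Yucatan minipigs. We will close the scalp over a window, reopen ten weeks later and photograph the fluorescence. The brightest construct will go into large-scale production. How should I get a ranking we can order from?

Put all three toward the midline side of the hole, avoiding the sagittal sinus and cortical vessels, and map them against those vessels. In young minipigs, lateral sites end up under bone while medial ones stay visible, so a good promoter could rank last.

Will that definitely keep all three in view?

No. It is a workable precaution, but observations are limited, the cause is unsettled and no safe margin is known. Locate every site from your map at reopening. If bone covers one, extend the hole and resecure the window, then measure fluorescence and rank the promoters.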